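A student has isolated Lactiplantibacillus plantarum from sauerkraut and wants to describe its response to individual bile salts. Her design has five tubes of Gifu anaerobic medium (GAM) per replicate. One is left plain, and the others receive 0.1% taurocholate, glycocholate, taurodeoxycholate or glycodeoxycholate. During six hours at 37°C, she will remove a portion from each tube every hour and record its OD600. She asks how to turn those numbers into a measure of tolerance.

Within the photometer's linear range, a reading is approximately A = b + kfN. Here b is the blank, k converts cell density to optical density, N is the density in the tube, and f is the sample's density divided by the tube's.

For similar k, the quantity 100 × (treated A − treated b) / (control A − control b) gives percentage cell density provided that f = 1 in both tubes. Well-mixed liquids meet that condition.

However, GAM cultures with 0.1% glycodeoxycholate can solidify over time. Then f becomes unknown, and eventually no portion can be removed. Subtracting b cannot recover f, so she must prevent the problem by using 0.05% glycodeoxycholate. The remaining salts can be sampled at 0.1%, including the closely related taurodeoxycholate.

Support for these limits is scant. She should verify flow beforehand by hourly tilting and pipetting for six hours, with and without cells, and reduce any dose that thickens.

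Because N includes dead cells, demonstrating killing requires colony counts. Because N depends on dose, ranking the salts requires matched concentrations of about 1 mM.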